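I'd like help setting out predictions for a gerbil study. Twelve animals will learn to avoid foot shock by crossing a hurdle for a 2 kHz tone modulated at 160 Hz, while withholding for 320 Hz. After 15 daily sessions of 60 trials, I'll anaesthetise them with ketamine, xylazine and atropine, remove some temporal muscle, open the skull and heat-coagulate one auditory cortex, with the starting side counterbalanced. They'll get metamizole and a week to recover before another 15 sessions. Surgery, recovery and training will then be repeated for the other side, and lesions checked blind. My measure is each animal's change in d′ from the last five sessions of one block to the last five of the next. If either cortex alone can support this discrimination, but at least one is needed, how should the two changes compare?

If either cortex is sufficient, I expect the first lesion to leave a working route for the discrimination and the second to remove the last one. So what could mislead me even with perfectly placed lesions?

Histology cannot show the effects of anaesthesia, muscle removal, craniotomy or a week without practice. But both changes include those same insults, and the sessions I am scoring are the eleventh to fifteenth after training resumes, at least two and a half weeks after surgery. Drug effects, soreness and rustiness should have largely passed. To mimic the prediction, the second operation would have to cause a large, lasting impairment that the first did not. Cumulative surgical harm is possible, but I think that scale is unlikely in animals that are otherwise well.

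I also wonder about continued learning. If the gerbils are still improving after the first 15 sessions, extra practice could hide a small cost of the first lesion or make that change positive. It could not rescue a discrimination that requires cortex once both sides are gone, and 900 initial trials should have covered much of the learning.

I therefore predict a first change in d′ near zero, perhaps slightly positive or negative, and a much larger negative second change, taking d′ towards zero. The second drop should be roughly as large as the d′ the animal had at the end of the middle block, and the pattern should hold whichever side is lesioned first.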